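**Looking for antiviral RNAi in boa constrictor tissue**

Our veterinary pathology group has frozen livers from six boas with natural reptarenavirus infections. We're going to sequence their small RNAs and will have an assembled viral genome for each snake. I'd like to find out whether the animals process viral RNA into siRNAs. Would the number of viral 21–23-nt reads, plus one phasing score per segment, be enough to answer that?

**Best answer:** Both numbers could mislead you at the segment ends. A related virus, LCMV Armstrong, gives terminal reads bearing a non-templated 5′ G. These form a 20-nt peak in mouse spleen, and 21-nt terminal reads land in the siRNA range in RISC-purified libraries from mouse embryonic stem cells. In snakes, treat this as a possibility to test.

Start with your assemblies, which often lack their ends. Complete the termini, note whether an extra G is already written in, and combine them with the boa genome.

Next, align reads of 18–32 nt, permitting soft-clipping. A minimum of 16 matched bases and a maximum mismatch fraction of 0.1 work in STAR. Let up to three clipped bases contribute to length, count each multimapper once, and normalize per million 18–32-nt reads.

Then mark every read beginning at a terminus with the added G. On reverse-strand records, look for a final C.

Leave the ends in when scoring 22-nt phasing. Score each strand over the outermost 100 nt as well as the entire segment, since a single overall score can bury a strong local pattern. Reads piled on a terminus are in register whatever their source, so evidence for Dicer requires additional 22-nt steps inward. Check the lengths and strands of internal reads too.

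Finally, produce each snake's 21–23-nt count, length profile and phasing twice, with the marked reads in and out. This measures their influence only. They might come from degraded mRNA ends or from genome and antigenome ends, and longer ones might be real siRNAs, so the smaller count isn't necessarily truer. Ruling them out would require similar levels in total small RNA from matched Dicer-null cells, scaled to spike-ins and viral load, which your livers can't provide.

Publish the ordinary count if your interpretation survives their removal, and publish both if it doesn't.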